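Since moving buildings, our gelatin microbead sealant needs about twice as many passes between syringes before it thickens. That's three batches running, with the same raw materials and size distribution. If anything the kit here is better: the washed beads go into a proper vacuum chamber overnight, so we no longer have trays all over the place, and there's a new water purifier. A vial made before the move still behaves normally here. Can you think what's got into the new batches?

My best bet is the vacuum chamber. High vacuum, even without heat, can leave gelatin beads slower to wet. They only stick together once hydrated, so your early passes are probably wasted. The old vial behaving normally largely clears your mixing technique, the room and the mixing liquid, assuming you used the same one.

These are the causes I'd consider, in order:

1. Vacuum drying has slowed hydration. Rest the beads you have in their mixing liquid for an hour before the first pass. For future batches, go back to thin layers on ventilated trays for 24 hours at 25 °C and about 25% humidity, then seal once the mass is stable, with no vacuum step.
2. An oily film is slowing wetting. An oil-sealed pump can backstream during long runs, and a shared chamber can carry silicone grease. Rinse the beads in clean acetone and air dry them, then clean the chamber and fit a foreline trap.
3. The new water has changed the beads. This is less likely, but a shift in pH or salts during manufacture can alter swelling. Check pH and conductivity, and try a small batch with bought purified water.

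Also check that the chamber isn't heated, since strong heat under vacuum crosslinks gelatin, and soaking won't undo that.

For the quickest answer, put a 20 µL drop of water on old and new powder. It should vanish in about a second on good beads. Then split a slow batch three ways. Mix one portion immediately, soak one for an hour first, and rinse the third in acetone and air dry it. Count passes against the old vial, using equal masses of dry gelatin and keeping trapped air the same. If soaking restores it, hydration was the limit. If only rinsing does, suspect oil.

If you can spare some old material, compare weight loss from old and new samples overnight at 105 °C. If the new beads are drier, you could try 24 to 48 hours over saturated magnesium nitrate (about 50% humidity), but humid air may not restore wetting, so repeat the drop test.

If nothing recovers, split your next batch between trays and the chamber. Good tray beads give you a working process to return to, while two slow halves point to the water.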